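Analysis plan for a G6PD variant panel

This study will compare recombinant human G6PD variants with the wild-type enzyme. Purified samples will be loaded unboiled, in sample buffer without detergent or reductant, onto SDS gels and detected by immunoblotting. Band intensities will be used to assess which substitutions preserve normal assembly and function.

Ranking by total dimer could put defective proteins first, because wild type migrates predominantly as monomer while some severe, low-activity variants retain a slow dimer. This finding varies by laboratory, so we will first test wild type against a known Class I variant in at least three runs, with matched activity assays.

If that variant consistently shows more slow dimer and less monomer, we will quantify each band separately and flag slow-dimer excess. Otherwise, we will use activity, thermostability and size exclusion. Every variant will undergo activity testing, whatever its lane shows.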